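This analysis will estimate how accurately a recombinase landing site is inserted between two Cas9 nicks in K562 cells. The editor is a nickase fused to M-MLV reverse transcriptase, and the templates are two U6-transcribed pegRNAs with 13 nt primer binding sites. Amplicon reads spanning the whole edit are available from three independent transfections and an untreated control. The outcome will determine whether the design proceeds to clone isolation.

Short binding sites are an accuracy concern when LINE-1 ORF2p copies polyadenylated RNA, because that enzyme can apparently prime on the tail and spoil the first-strand junction. Here M-MLV reverse transcriptase copies pegRNAs that have no poly(A) tail, so the standard prime editing analysis applies and the 13 nt sites will stay. We will align reads to the unedited and intended alleles, then divide exact edits by all quality-passing reads for each transfection. Indels and scaffold incorporation will be reported separately against the untreated background. The exact-edit frequency will determine whether cloning is practical.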